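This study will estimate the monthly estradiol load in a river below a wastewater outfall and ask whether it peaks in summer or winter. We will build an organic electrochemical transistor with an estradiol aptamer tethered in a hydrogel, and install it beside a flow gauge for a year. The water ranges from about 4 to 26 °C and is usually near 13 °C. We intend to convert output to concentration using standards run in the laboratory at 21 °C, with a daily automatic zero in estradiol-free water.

The seasonal comparison depends on whether a given concentration produces the same signal all year. With cortisol aptamers on this platform in buffer, temperature can reverse the response or erase it while binding persists in solution, perhaps by altering the fold of the unbound DNA. An estradiol sensor in river water may or may not behave likewise. If it does, it could create a false seasonal peak or hide a real one. Daily zeroing would offer no protection, since the response can change over a steady baseline.

1. Before deployment, we will equilibrate one device at 4, 13, 21 and 26 °C in river water stripped of estradiol.

2. At each temperature, we will measure a blank, a mid-range spike and a near-saturating spike in triplicate. The mid-range spike reveals affinity changes that saturation would conceal.

3. We will run a nonbinding strand under the same conditions and subtract its blank-corrected response from the aptamer's.

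4. We will compare the sign and size of this specific response across temperatures. The 21 °C curve will be accepted only if both agree, within replicate scatter, at both doses.

5. If either changes, we will map the response at closer intervals, recording its direction and fitting a separate dose-response curve at each responsive temperature. A silent aptamer will go to titration calorimetry before being called a nonbinder.

6. We will then try the same aptamer in a thermostatted flow cell, set where the response is clear, whether upward or downward. We will calibrate there and repeat the spikes with inlet water at 4 and 26 °C to see whether this solves the problem.

7. We will multiply concentration by discharge and integrate over each month, carrying calibration uncertainty into the seasonal contrast.

The year of monitoring will begin once either the unregulated sensor or the flow cell recovers both spikes at both seasonal extremes.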